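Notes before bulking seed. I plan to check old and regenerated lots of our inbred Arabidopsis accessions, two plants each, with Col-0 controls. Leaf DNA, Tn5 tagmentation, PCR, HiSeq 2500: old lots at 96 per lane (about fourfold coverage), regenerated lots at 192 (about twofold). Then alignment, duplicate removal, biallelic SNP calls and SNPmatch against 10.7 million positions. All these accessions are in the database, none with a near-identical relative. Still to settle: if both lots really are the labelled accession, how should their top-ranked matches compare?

Both lots should return the same top match, the labelled accession, in both plants, and the controls should return Col-0.

Halving coverage would matter only if it left too few sites to distinguish accessions. With randomly distributed reads, twofold coverage touches roughly 86% of positions and fourfold about 98%. Tagmentation bias, duplicate removal and filtering will reduce those figures, but each plant should still provide at least hundreds of thousands of usable positions, when a few thousand are generally enough to separate unrelated accessions. The plants are inbred, so a single read usually reveals the genotype, and scattered sequencing errors will not consistently favour one wrong accession. There is also no near-identical relative to create a close contest.

The regenerated lots will have fewer scored SNPs, and the lower-ranked matches may shuffle, but the correct accession should lead clearly, with a similarly high match score at both depths. Pooling at 192 per lane is adequate, and I can bulk the lots that match their labels.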